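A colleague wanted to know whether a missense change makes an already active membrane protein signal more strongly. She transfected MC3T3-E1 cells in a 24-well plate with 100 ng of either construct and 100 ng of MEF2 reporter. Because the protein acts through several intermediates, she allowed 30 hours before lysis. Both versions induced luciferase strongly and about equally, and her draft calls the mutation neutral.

Waiting a day or more is customary, but it can let wild type catch up at the response ceiling and hide a roughly threefold advantage. Indirect signaling does not justify the delay. She should repeat the transfection and lyse about 9 hours after adding the mix. She should then divide each signal by that hour's neutral control, take the mutant-to-wild-type ratio, and confirm equal protein by immunoblot. Nine hours is only a lightly tested starting point, so both responses must clear baseline and still grow with time or plasmid.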